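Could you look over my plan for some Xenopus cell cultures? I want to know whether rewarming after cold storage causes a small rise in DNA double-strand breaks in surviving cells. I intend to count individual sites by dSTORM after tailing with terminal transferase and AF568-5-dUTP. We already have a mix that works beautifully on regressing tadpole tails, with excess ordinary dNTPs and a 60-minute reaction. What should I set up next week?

Change the nucleotide balance and the time first. Apoptotic tail cells have so many ends that patchy labelling looks excellent. In your experiment, each unlabelled end is lost information, and ordinary dNTPs probably outrun the bulky dye nucleotide, leaving some extensions invisible.

Pre-extract, fix and wash the cells. Give each coverslip 100 µL of transferase buffer with 50 µM dye-dUTP, only 10 µM total dNTPs and roughly 4 µL of kit enzyme. Let it react for 12 hours at 37 °C, well humidified and protected from light. Rinse three times in PBS and block for half an hour before immunostaining.

Support for this recipe is qualitative, so spend your first run varying time and dNTPs on frog cells given identical damage. Settle where counts above background stop climbing and enzyme-free samples remain low.

Replication sites also give signal, so include unchilled cells and check that a known break inducer raises overlap with Ku or MRE11, relative to randomized cluster positions. Treat the rewarming result as a relative change, since the fraction detected is unknown.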